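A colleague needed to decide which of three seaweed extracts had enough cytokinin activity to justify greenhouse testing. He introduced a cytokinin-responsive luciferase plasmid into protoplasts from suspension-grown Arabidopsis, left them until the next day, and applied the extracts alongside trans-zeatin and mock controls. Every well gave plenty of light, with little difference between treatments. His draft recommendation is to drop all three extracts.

Rejecting them now could discard active material, since even pure zeatin barely registered. Luciferase accumulating overnight probably concealed the responses, and rescaling to baseline cannot reveal them.

He should repeat the assay, supplying 200 µM D-luciferin about six hours after transfection, recording an hour of baseline, and then applying extracts, mock or 1 µM trans-zeatin. Once zeatin separates clearly, he can rank extracts by integrated light, both divided by mock and minus mock. The best rest may vary between cultures, so four and eight hours also deserve checking.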